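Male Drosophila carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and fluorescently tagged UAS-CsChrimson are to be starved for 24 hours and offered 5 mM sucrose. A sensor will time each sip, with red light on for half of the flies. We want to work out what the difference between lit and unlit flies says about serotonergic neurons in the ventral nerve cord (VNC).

Begin with how a cell comes to respond to light. It makes CsChrimson if Gal4 is present and the repressor Gal80 is absent. The flip-out is designed to remove Gal80 only outside the brain. In practice, a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons are labeled too. Light reaches them all, so:

Activated population = VNC + SEL + PLP.

Next, define the measurement:

D = mean sip duration in lit flies − mean sip duration in unlit flies.

Under these conditions D is positive. But every group is stimulated in the first term and none in the second, so D contains no information about their separate shares. The same value could arise from the cord, the brain cells or both.

Now add the fact that activating all Trh-Gal4 neurons, or the brain portion obtained with tsh-Gal80, shortens sips. This gives the net action of a large population. It does not fix the sign for a few of its members, so SEL and PLP cannot be eliminated. Indeed, the SEL cells resemble sugar-responsive neurons in position, although a feeding role for them is conjecture.

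Two steps follow. First, establish the population in your own flies. Image the tag in the brain and VNC of several experimental males, with the full driver as a positive control and effector-free siblings for background, at identical settings. This identifies the cells to which D belongs.

Second, to divide the credit, change the population. Try blocking the remaining brain expression, and verify that it is gone and that VNC expression is unaltered. Measure D in starved flies of the new and original lines side by side. An undiminished D directs you to the VNC. A reduced or absent D, while the original still responds, directs you to SEL and PLP as well.

Until that comparison is made, assign D to the combined VNC, SEL and PLP population.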